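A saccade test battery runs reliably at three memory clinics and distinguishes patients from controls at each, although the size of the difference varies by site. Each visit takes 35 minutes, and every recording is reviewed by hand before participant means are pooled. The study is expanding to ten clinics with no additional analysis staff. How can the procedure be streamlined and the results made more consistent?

I would put most of the effort into replacing full manual review with one automated pipeline that flags doubtful recordings, since review is the step that will not scale. Your hand-reviewed data are an ideal test set. Tune rules for blinks, data loss, calibration error and anticipations (commonly latencies under 80 ms) on two clinics, then check at the third that participant scores and the group difference hold up. Freeze the pipeline, and review only flagged recordings plus a random 5 to 10%, blind to diagnosis. Track exclusions by group, because strict rules can remove the most impaired patients.

Next, use the same data to shorten the visit. Recalculate each measure from the first half or two thirds of its trials, and keep the shortest version with acceptable reliability, around 0.8 for the primary outcome. Drop tasks that add little. About 40 prosaccade and 40 to 60 antisaccade trials, if those carry your effect, should fit into 20 minutes with setup. Pilot this first, since shortening changes practice and fatigue.

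Before expanding, compare controls across the three sites. If they differ after allowing for age, look at equipment, lighting and instructions. If only patients differ, look at severity and diagnostic mix, as that variation may be real. Give every clinic the same hardware, viewing distance, spoken script and practice trials, with an automatic quality check while the participant is still seated. Have each operator submit a few acceptable practice recordings before starting.

Finally, replace simple pooling with a trial-level mixed model that accounts for participant and site, adjusts for age and education, and lets the group effect vary by site. If patients lose more samples than controls, even in accepted recordings, also report a fit with percent invalid samples as a continuous covariate, since gaps may shorten measured saccades, especially on slower trackers. A random-effects meta-analysis of site differences is a good alternative if you want something simpler to maintain. Either way, have every clinic recruit both patients and controls, and open two or three at a time so that teething problems do not all reach your analysts together.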